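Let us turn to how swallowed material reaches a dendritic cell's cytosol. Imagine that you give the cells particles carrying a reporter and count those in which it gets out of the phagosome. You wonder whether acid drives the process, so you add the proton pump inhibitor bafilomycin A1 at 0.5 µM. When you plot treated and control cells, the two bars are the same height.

You get such bars when acid is irrelevant, but also when the inhibitor leaves enough acid to do the job. At best, then, you have shown that strong acidification is unnecessary. To claim more, put a pH probe on the particles and watch whether treated phagosomes drift from their starting value. Then neutralise them a second way, keeping just enough ammonium chloride present to stop that drift, and measure escape again. If it persists, your broader claim has support. Results vary between systems, so make both checks in yours.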